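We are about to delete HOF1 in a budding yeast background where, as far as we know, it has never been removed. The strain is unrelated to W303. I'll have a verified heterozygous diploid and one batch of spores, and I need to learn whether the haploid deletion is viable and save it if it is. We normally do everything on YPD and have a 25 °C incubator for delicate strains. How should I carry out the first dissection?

A quick dissection on YPD alone could label HOF1 essential when the mutant merely dies on that plate. In W303, hof1Δ spores can all die on YPD at 25 °C, whereas most form colonies on synthetic glucose medium. Nobody knows why, and your background may or may not share the behaviour, so let the first dissection answer that.

Divide your batch of spores between YPD and synthetic medium containing 2% glucose and whatever supplements the strain requires, placing about ten tetrads on each. Give both up to a week at 25 °C. Genotype everything that grows, including the smallest colonies. With ten tetrads you have about twenty mutant spores per medium, so count how many formed colonies and judge their number and size against their wild-type sisters.

Should neither medium yield mutants, lower the temperature, and after that turn to a covering plasmid or conditional allele. Should YPD match or beat the synthetic plates, carry on with YPD. If the synthetic plates do better, adopt them for both recovering and maintaining the strain.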